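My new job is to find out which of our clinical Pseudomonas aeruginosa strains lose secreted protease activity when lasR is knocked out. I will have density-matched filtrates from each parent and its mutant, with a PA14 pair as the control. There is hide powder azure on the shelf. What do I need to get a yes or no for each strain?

I need casein or elastin as my substrate. Hide picks up the lasR loss in PA14 but misses it in some clinical backgrounds, and nobody knows why. My control could therefore work perfectly while I give deficient mutants a wrong "no". Casein and elastin each expose those missed losses.

I could trust hide only for backgrounds where, under my conditions, it shows the same loss as milk agar. So I'll put the filtrates on skim milk agar and score each mutant's clearing against its parent's. Reduced clearing will count even if hide stays level.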